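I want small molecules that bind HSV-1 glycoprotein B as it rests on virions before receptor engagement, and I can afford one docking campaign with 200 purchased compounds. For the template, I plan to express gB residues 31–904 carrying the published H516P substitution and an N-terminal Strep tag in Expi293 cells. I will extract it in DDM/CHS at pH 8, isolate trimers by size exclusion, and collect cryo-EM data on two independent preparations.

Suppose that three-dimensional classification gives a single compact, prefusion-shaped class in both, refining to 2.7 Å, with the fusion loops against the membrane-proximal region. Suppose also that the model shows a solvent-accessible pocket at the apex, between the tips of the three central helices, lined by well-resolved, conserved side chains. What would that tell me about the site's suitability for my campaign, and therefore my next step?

The pocket lies between the tips of the central helices, and H516P sits in those same helices, close to that end. The proline works by obstructing the helical rearrangement that leads to the postfusion form. That makes the apex the place where my construct is most likely to differ from resting gB. It could bend or fray the tips, or let the protein begin its transition and stall with the apex slightly open.

The compact shape and the fusion loops against the membrane-proximal region would rule out postfusion gB and an extended intermediate. They would not exclude an early, local movement at the other end of the molecule. Extraction adds to that risk, since DDM/CHS replaces the bilayer that helps restrain the protein. Acid triggering is unlikely at pH 8, and the tag is on a flexible terminus, so neither worries me much.

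At 2.7 Å I could trust the side chains, and two preparations would show reproducibility. But both would share the mutation and the detergent, and a single class is just what an efficient trap would produce. More particles would only sharpen the same state. Conservation does not settle it either, because residues that pack tightly at rest and separate during activation should also be conserved.

So I would be confident that the pocket exists in solubilized H516P gB, and quite unsure that it exists on resting virions. If the tips close together there, I could spend all 200 compounds on an absent cavity, and binding assays with the same construct might even appear to confirm the hits.

I will hold the purchase and first compare the apex with wild-type gB on unactivated virions, using subtomogram averaging of the compact spikes without my model as the reference. That is demanding, but I need only enough resolution to place the helices and surrounding domains. If their spacing matches and the entrance is open, docking becomes a reasonable bet. If the apex is closed, covered or unresolved, I won't spend my one campaign on this site.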